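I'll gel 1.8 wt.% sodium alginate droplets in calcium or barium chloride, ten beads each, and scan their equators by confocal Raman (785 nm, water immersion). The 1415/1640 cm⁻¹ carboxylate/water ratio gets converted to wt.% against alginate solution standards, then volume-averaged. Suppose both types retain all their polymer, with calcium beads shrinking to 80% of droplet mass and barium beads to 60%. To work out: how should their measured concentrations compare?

Barium beads should read about a third higher, at roughly 3.0 wt.% against 2.25 wt.% for calcium.

With all polymer retained, concentration scales inversely with bead mass: 1.8/0.60 = 3.0 and 1.8/0.80 = 2.25. Volume averaging accounts for any polymer-rich rim.

Do solution standards apply to crosslinked alginate? Cation binding can shift and reshape the carboxylate band somewhat, but the number of carboxylates per unit polymer is unchanged, and the beads remain about 97% water or more. Erasing the difference would require barium alginate to give 25% less signal per unit mass than calcium alginate, which is unlikely for two similar ionic gels. The measurements should therefore follow the mass balance closely.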